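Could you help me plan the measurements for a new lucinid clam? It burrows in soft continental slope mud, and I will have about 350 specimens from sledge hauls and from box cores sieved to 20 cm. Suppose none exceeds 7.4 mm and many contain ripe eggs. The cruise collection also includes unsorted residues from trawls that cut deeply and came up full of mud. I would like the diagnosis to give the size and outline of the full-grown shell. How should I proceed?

Most people would measure all 350 shells and describe the biggest ripe ones as full-grown. But bivalves can keep growing after maturity, and adding specimens cannot correct a bias common to all the samples.

In deep-sea thyasirids from soft trench sediment, cores and sledges can collect hundreds of small shells and miss larger ones of a different shape. Those animals may live too deep, or may be rare or patchy. For your lucinid this is only a risk, but the precautions are cheap.

1. Sort the muddy trawl residues before writing the diagnosis. This matters most. Such hauls can recover shells that the other gear misses, although the evidence for their advantage is thin.
2. Check for yourself by setting out the largest shells from each gear. Include lots assigned to related lucinids, where an unfamiliar large form could have been filed.
3. If bigger candidates appear, try matching them to your clam by DNA or by the prodissoconch, the larval shell at the beak.
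4. Measure a series from smallest to largest to 0.1 mm, and describe the two ends separately to record any change in outline.
5. Name the gear and the sieved depth. Give the lengths of ripe animals and the greatest observed length as separate figures.

Should the residues prove unusable while your argument depends on final size, try sieving the mud below 20 cm separately in your next few cores. Large clams there would justify routine deeper sieving. Finding none would leave rarity and patchiness unresolved.

If the trawls contain larger members of your species, write the diagnosis to include them. If deep, bulky hauls from several sites give many specimens with the same small limit, call the clam minute. Otherwise, publish on schedule without extra ship time, giving 7.4 mm as the maximum in the material examined and stating that full-grown size and form are unconfirmed.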